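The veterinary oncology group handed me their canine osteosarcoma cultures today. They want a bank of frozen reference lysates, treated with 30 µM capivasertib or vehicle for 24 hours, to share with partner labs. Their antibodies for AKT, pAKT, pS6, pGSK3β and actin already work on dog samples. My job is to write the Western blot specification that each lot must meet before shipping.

What does a good lot have to show? It needs suppressed signaling in an intact, properly loaded sample. Matching AKT bands would look reassuring on the certificate, but sustained treatment with ATP-competitive inhibitors can leave cells with less AKT. Insisting on a match could send my best lots to the bin.

I don't know whether these dog cells lose AKT, so I'll make three independent test lots and check viability at harvest. I'll normalize each band to actin and then divide by the corresponding vehicle value.

Release will depend on even actin and reduced pS6, backed up by reduced pGSK3β. The test lots and the spread between vehicle replicates will give me the limits, which treated lots must meet and paired vehicles must miss. The certificate will say that diminished AKT is a possible drug response and that lots pass with or without it.

I'll list pAKT/actin separately. It will probably go up, but this drug class sometimes sends it down, so I'll print whichever direction the test lots support.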